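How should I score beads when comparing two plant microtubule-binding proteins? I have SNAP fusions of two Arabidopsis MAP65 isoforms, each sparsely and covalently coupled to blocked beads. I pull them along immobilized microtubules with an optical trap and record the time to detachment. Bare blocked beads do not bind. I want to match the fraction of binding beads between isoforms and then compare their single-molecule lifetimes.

The usual approach is to count every bead that binds, but that can include beads whose protein was only adsorbed. Load probably pulls such protein off, leaving one possibly shortened event. If your isoforms adsorb differently, equal binding fractions could conceal unequal amounts of anchored protein. Bare beads cannot warn you.

For each isoform, take beads without the SNAP ligand through the entire preparation, including incubation with the full fusion. Call a bead active only when it gives two or more distinct events under load. Tally single-event beads separately, within the total, and omit their lifetimes. Tighten the washes or cutoff if ligand-free beads qualify.

Keep each bead in microtubule contact for about 6/k, where k is that isoform's event rate on repeat binders, so that you miss under 2% of real binders. Aim for 10% active beads, and compare those that consistently release in one step.

Support for this comes from qualitative controls with one actin-binding protein, so your controls must confirm it for microtubules. It requires observable rebinding after a pull, and it will not distinguish monomers from dimers.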